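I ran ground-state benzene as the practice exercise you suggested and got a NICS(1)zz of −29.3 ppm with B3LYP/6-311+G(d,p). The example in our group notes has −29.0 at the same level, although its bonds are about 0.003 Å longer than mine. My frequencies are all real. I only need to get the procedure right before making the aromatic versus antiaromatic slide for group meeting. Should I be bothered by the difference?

No, a difference of 0.3 ppm is nothing to worry about. Both values are what you would expect for benzene at this level, and your real frequencies confirm that you have a minimum. The slightly different bond lengths are a plausible reason for the gap, and the example may simply have been optimized at another level before the NMR step. Your procedure is working, so go ahead with the slide.

For the antiaromatic partner, I would use ground-state cyclobutadiene with the same functional and basis. Start from a rectangular geometry with alternating bond lengths, because the square is not the singlet minimum. Keep the ring in the xy plane, put the ghost atom 1 Å above its center, and reverse the sign of the ZZ shielding as before. Check the orientation in the output, since Gaussian can rotate the molecule, or add NoSymm to the NMR job to keep your axes. You should get a large positive value, roughly +55 to +60 ppm.

On the slide, round to whole numbers, so benzene becomes −29 ppm in either calculation, and give the level of theory once. Add a line saying that negative values indicate an aromatic ring current and positive values an antiaromatic one, as the sign convention often trips up an audience.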